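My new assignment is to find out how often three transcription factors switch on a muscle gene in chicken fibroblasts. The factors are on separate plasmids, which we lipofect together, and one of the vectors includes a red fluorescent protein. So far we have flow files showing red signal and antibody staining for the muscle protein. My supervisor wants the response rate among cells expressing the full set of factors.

Most people would gate on red and, if the response looked weak, add more DNA. I doubt either would serve me. Cells can hold thousands of plasmid copies and still leave a factor unexpressed, so perhaps only half of the expressing cells will show the full trio. Red cells missing a factor would look like failures to respond, and a larger dose would probably bring toxicity without completing them.

I will rebuild the vectors with three separable reporters, leaving a channel free for the antibody. Single-vector wells will supply compensation. Three more wells, each missing one vector, will define the corresponding positive boundaries. My response rate is then the number of antibody-positive, triple-positive cells divided by all triple-positive cells, counting only singlets that were viable before fixation. I will score partial and negative cells separately for comparison.

My guess of half comes from thin evidence in human cells. A small pilot will give the all-positive fraction in these fibroblasts, and I will scale from that, choosing bright reporters so that complete cells are not missed.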